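One pectate lyase softens plant tissue best near pH 4, while another prefers about pH 9. Compare these wall-digesting enzymes in leaves using a single buffer, and the ranking largely reflects which one that buffer suits.

Similarly, a clipped cell receptor, given a peptide to replace its lost end, supports little cell fusion on a timetable designed for the whole receptor. It probably assembles more slowly, and improves with its own preincubation. Equal conditions handicap unequal candidates.

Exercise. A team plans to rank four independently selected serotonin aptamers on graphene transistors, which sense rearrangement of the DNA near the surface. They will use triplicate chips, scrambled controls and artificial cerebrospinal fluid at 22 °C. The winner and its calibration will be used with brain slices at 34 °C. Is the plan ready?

Solution. Four candidates meet one condition, so proximity to their optima may decide the contest. Temperature stands in for the buffer or timetable, and the best aptamer for slices could lose at 22 °C.

On gel transistors, warming can silence or reverse a cortisol aptamer's response even though it keeps binding, probably by changing its refolding. For graphene this is only a suspicion, but a reversal would make serotonin release look like uptake.

The plan therefore needs an addition. Titrate every aptamer at controlled temperatures of 22, 30, 34 and 37 °C, against a settled blank at each. Assign polarity at each temperature, select a strong responder whose sign holds on both sides of 34 °C, and calibrate it there.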